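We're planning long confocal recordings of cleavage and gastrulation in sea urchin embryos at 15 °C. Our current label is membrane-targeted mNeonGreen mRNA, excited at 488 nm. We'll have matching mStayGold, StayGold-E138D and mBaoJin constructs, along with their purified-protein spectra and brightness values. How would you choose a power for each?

All your information about the new labels comes from material unlike the thing you will image. A calculation from it holds the original conditions fixed, whether or not they still apply. Colloid chemists run into this when they scale a bead-clumping dose from long polymers to short ones. Every trial can fail, possibly because short coils penetrate a coating that the formula treats as hard.

Your calculation would assume that cold embryos accumulate each working protein equally well. I suspect it would give too little power, and you might reject a useful label as too noisy.

My grounds are day-old zebrafish embryos, where mStayGold just equals mNeonGreen, E138D reaches about half, and mBaoJin is also dimmer. All three win on photostability, but even discounted purified values can set the power twofold too low. The cause is unknown, so don't assume that ranking for urchins.

Give all four constructs the same codon optimisation, and co-inject each with equally tagged mScarlet3 mRNA. Image about 20 embryos per construct at identical settings, at 15 °C and the stages you need. Subtract laser-off backgrounds and calculate green/red. Each candidate's mean ratio divided by mNeonGreen's is its relative brightness. Divide your present power by that value, and compare bleaching at matched starting signal.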